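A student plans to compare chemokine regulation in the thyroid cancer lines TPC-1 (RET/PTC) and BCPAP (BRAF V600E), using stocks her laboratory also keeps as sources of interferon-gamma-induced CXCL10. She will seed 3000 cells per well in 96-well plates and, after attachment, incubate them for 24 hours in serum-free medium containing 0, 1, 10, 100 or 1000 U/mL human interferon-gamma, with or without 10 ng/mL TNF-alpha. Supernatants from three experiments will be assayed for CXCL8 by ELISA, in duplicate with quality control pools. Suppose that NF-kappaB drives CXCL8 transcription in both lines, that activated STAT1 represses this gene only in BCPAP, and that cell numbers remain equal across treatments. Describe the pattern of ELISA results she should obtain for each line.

TNF-alpha activates NF-kappaB, so it should raise CXCL8 above basal secretion in both lines. Interferon-gamma activates STAT1, which represses the gene only in BCPAP. Because cell numbers stay equal, differences in concentration reflect secretion per cell.

A flat response in TPC-1 could also arise if those cells simply failed to sense interferon-gamma. However, these same stocks produce CXCL10 in response to it, which requires working receptors and STAT1 signalling, and 24 hours at up to 1000 U/mL is ample exposure. General unresponsiveness is therefore not a credible explanation.

In BCPAP, CXCL8 should be highest with TNF-alpha alone, and both basal and TNF-stimulated secretion should fall as interferon-gamma increases, probably changing little at 1 U/mL and most at 100 to 1000 U/mL. In TPC-1, she should obtain two essentially flat curves across all interferon-gamma doses: a lower one for basal secretion and a higher one with TNF-alpha.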